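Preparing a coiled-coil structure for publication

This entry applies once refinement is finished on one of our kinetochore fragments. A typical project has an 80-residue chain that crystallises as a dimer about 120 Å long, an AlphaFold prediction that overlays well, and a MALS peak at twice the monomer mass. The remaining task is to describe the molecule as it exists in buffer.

The usual first move is to declare three-way agreement. However, lattice and prediction can favour the same wrong packing, and mass cannot exclude paired hairpins.

1. Run size-exclusion-coupled X-ray scattering (SEC-SAXS) on wild-type protein, because mutations can change assembly.
2. Get the length from the distance distribution, P(r), because folding back roughly halves it.
3. Plot ln[qI(q)] against q² and calculate the cross-sectional radius, Rc = √(−2 × slope), with qRc below 1.3. Two helices give about 8–9 Å, and four give 10–14 Å.
4. Claim an extended dimer only if both dimensions agree, since a short, thick particle suggests hairpins.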